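How many substances can one peak hold? When an antibody fragment is purified from bovine plasma, bovine light chains of nearly the same size can leave the sizing column with it. The trace looks like clean product, and it takes a high-resolution gel to reveal the mixture.

Bacterial ribosomes set a similar trap. Unfinished large subunits settle at a characteristic depth in a sucrose gradient, but long, cold exposure to the cell-wall drug vancomycin can put a particle there too, possibly through lysis. In both cases, a shared position lets one material pass for another.

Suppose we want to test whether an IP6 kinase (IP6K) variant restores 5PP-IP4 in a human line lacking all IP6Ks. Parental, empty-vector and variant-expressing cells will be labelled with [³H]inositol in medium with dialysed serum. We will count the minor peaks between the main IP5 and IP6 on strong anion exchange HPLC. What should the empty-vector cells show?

Elution time, like depth in a gradient, is only one property. Crediting all counts at the expected time to 5PP-IP4 would overstate it, and could make a dead variant seem partly active.

Expect a strong fall that stops above baseline. In a pyrophosphate-rich line, this peak is largely IP6K-dependent even in untreated cells, but an unidentified species appears to co-elute. A separate, earlier peak of I(2,3,4,5,6)P5 or its enantiomer rises in the knockout. Other lines may differ. Unlike the light chains, the remnant has no established means of separation, so measure it by genetic subtraction.

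1. Label all three cultures together for about five days.
2. Confirm that empty-vector cells lack detectable IP7 and IP8.
3. Locate both minor peaks with standards and integrate them separately, since pooling masks the change.
4. Normalise to lipid counts and then to the parent, in at least three experiments.
5. Score rescue as a rise above the empty-vector remnant, and report that remnant as unidentified.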